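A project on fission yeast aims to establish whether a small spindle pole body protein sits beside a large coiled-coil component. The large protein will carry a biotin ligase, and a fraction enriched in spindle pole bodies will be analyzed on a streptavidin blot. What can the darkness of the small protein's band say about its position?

Start from what streptavidin detects, which is the biotin present in a band. Roughly,

signal ∝ molecules recovered × average biotins per recovered molecule.

The second factor depends on closeness to the ligase, on how readily the protein accepts biotin, and on how long it stays nearby. Distance is thus one of several unknowns behind a single number. A weak band cannot establish remoteness or identify which term is small, even for the bait.

Now move the ligase from protein A to protein B. The pair is just as close, but the readout depends on A's abundance, reactivity and residence time, which may be more favorable.

This gain is established in isolated Dictyostelium centrosomes. There γ-tubulin is faint whether it or CDK5RAP2 carries BirA*, while its own fusion labels CDK5RAP2 strongly. In yeast it needs testing.

So if the small protein is faint, give it the same ligase. Blot both strains beside a ligase-only control, identifying both proteins with antibodies. If the new fusion reaches the spindle pole body and labels the large protein's separate band above background, conclude that they are neighbors, even if the fusion barely shows.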